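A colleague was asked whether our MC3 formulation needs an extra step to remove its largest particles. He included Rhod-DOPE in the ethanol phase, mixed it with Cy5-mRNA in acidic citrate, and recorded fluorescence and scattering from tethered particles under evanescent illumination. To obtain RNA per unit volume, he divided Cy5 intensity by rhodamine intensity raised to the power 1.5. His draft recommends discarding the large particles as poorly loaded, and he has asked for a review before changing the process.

The recommendation is not yet supported. The power 1.5 assumes that rhodamine measures surface area, but premixed Rhod-DOPE should be expected to follow volume in these particles. The dye is anionic, and MC3 is cationic during mixing, so it is probably taken inside with the mRNA. If both signals grow as r³, his quantity varies as r³/r^4.5. A particle of twice the radius would then appear to have about a third of the loading density, even with identical composition.

I would redo the analysis in this order.

1. Obtain radii without using fluorescence. Record scattering across 0–30% iodixanol, normalize to silica beads of known size, and fit radius and refractive index with a Rayleigh–Gans–Debye model. Drop bad fits and sizes at which scattering no longer increases.
2. Correct scattering and fluorescence for evanescent decay, which penalizes large particles. Divide fluorescence by the particle average of exp(−z/d), with z the height and d the intensity decay length.
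3. Tally RNA-free particles separately.
4. Regress log intensity on log radius to obtain the cargo slope a and dye slope b. Area gives about 2 and volume about 3. An RNA-free shell of thickness t can raise a to 3r/(r−t).
5. Calculate the change in Cy5/rhodamine between sizes as (r₂/r₁)^(a−b). If b is near 3, this plain ratio already represents RNA per volume, and I expect it to be almost flat.
6. Plot log rhodamine against log Cy5, which largely bypasses sizing error. Uniform loading gives a slope of 1 for a volume label and 2/3 for a surface label. Confirm that a labelled PEG-lipid batch returns area scaling.

The interior location is an inference and the charge explanation is untested, but the decision needs only the slopes. Add the purification step only if a substantial loading deficit survives. A slight fall in Cy5/r³ is insufficient, since radius errors alone produce one.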